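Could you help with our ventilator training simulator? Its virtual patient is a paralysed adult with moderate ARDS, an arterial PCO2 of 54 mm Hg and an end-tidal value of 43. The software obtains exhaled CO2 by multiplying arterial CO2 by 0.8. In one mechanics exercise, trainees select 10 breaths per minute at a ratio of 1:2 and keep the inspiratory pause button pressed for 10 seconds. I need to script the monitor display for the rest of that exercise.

Bypass the multiplier for the first exhalation and display about 55–56 mm Hg. A 10-second inspiratory hold followed by your 4-second expiration closes essentially the entire average gap, even in non-severe ARDS, probably because alveolar gas mixes towards venous PCO2 and slow units empty. Keeping 0.8 treats the gap as fixed dead-space dilution and makes that breath far too low.

Generate it as arterial PCO2 plus 1.5, with random error of standard deviation about 3. These figures rest on limited evidence, so check them against bedside recordings paired with pre-hold blood gases.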